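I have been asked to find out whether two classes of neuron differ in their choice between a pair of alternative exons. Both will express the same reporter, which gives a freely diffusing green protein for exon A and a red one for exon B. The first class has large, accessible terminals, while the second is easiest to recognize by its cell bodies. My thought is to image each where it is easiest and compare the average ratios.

That would leave neuron class completely confounded with where I point the objective. It is tempting to think that location cannot matter, since splicing is nuclear and the proteins diffuse. Yet in fly larval motor neurons, reporters for cacophony's mutually exclusive exons lean further toward the dominant exon at terminals than at cell bodies. The exon 34 skipping reporter does not, so I cannot predict what mine will do.

I need a site that I can measure in both classes, and cell bodies will serve. To use terminal values as well, I would have to image both sites of the same identified neurons in a few animals, with identical settings and no saturation, and see agreement within my required precision.

If the classes differ, a reasonable test for a color artifact is to repeat the imaging with the fluorophores exchanged, keeping the settings fixed. A real exon preference should follow the exon into its new color.

I will book the microscope for cell bodies in both classes and write "cell body" beside every ratio.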